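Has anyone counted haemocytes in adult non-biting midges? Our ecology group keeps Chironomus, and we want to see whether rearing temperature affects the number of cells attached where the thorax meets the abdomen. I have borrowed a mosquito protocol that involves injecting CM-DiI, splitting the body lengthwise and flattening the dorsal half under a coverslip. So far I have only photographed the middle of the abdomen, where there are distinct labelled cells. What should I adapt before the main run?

Best answer: The main change is to count before you cut anything. In mosquitoes, injected CM-DiI is selective for haemocytes while the body is whole, but broken flight muscle fibres also incorporate it. Their glow conceals cells in the thorax and first abdominal segment. You would be splitting the same muscles right beside your target. I cannot say that this is established for midges, so treat the mosquito procedure as a starting point.

1. Inject PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342 through a tiny wound away from the junction.
2. Keep the insect alive for 20 minutes at 27°C, then immobilise it with cold. Confirm in a pilot that midges tolerate this and that the labelled cells are haemocytes.
3. Secure the whole midge on a slide with its back facing the objective. Move the wings clear and keep pressure off the thorax.
4. Straight away, focus through the cuticle and count between landmarks chosen in advance, checking for nuclei wherever you can see them.
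5. Open the body afterwards if you need anatomical detail.

To learn whether cutting matters in your species, take some counted midges through your original dissection and score the same area again. Subtract each animal's second count from its first. Positive differences, together with muscle fibres that have become fluorescent, would point to the same masking. Do not rely on washing or fixation to prevent it, and do not pluck out muscle, since that breaks more fibres.

Viewing through cuticle can still miss cells that lie deep or under pigment. Rearing temperature can affect insect colouring, so check visibility at each temperature and prepare all groups alike. None of this is a reason to stop dissecting for your mid-abdominal counts.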